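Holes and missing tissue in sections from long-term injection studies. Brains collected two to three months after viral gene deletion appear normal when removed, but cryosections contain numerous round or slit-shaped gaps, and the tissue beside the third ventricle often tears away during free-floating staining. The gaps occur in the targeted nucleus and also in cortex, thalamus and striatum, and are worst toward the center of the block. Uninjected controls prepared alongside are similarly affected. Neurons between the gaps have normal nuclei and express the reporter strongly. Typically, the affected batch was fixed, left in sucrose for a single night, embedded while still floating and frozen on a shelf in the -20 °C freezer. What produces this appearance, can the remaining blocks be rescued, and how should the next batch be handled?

This is ice crystal damage from incomplete cryoprotection and slow freezing. Floating brains have not equilibrated with sucrose, and at -20 °C large crystals grow, especially in the center, leaving holes on thawing. Affected controls and healthy intervening neurons exclude the deletion as the cause. Weak fixation may add to the tearing.

The holes are permanent, but the blocks may still serve for mapping injections and expression. Cut at 40 to 50 µm, mount directly on charged slides, dry thoroughly and stain on the slide. Thawing one block in fixative, equilibrating in sucrose and refreezing quickly may improve handling, but test this before treating the rest. Cell counts and fine morphology will remain unreliable.

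For the next batch, perfuse with 4% paraformaldehyde and postfix overnight at 4 °C. Transfer to 15% and then 30% sucrose in PBS, waiting until the brain sinks in each, usually two to four days in total. Trimming the block speeds this up. Blot, embed in OCT and freeze in isopentane at about -40 to -50 °C or in powdered dry ice. Store sealed at -80 °C, and allow 30 minutes in the cryostat before cutting.

Run a spare brain through first. If holes persist, check the fixative and perfusion, or avoid freezing by using a vibratome.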